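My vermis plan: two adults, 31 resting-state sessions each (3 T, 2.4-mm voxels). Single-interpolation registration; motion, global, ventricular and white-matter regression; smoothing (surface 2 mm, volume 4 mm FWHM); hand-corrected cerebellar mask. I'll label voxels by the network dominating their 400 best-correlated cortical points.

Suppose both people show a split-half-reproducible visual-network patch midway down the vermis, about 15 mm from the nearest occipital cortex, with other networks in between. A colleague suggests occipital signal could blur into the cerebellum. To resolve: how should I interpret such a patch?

The deciding detail is the 15 mm gap, with other networks lying inside it. Occipital contamination is a real concern at the upper cerebellar surface, where only the tentorium separates the two structures, but it falls away within several millimetres.

A 4 mm FWHM kernel has a standard deviation of about 1.7 mm. Allowing for the 2.4 mm voxels and one interpolation gives an effective value of roughly 2 to 2.5 mm. The patch is therefore some six or more standard deviations from occipital cortex, where the Gaussian contribution is effectively zero. Surface smoothing stays on the cortical sheet, and the hand-corrected mask limits the inclusion of cortical voxels. Registration would have to be wrong by around a centimetre in both people to close the gap, which would be obvious on inspection.

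The spatial pattern points the same way. Blurred signal would be strongest beside the occipital lobe and would produce a visual band extending inward from that edge. It would not skip the nearer voxels, leaving them assigned to other networks, and then dominate a more distant island. Split-half agreement alone could not exclude blur, which would also reproduce, but it does make chance labelling unlikely.

Interpret the patch as a region of the vermis whose resting activity is functionally coupled to the visual network in both individuals. Report its distance from occipital cortex and the intervening labels, which together answer the colleague's concern.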